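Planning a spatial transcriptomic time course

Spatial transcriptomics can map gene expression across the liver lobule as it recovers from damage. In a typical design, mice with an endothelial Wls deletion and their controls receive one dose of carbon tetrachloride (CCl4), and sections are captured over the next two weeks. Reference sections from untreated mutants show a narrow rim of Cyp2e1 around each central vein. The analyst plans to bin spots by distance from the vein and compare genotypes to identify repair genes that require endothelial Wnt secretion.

This design risks comparing a healing liver with one that was never damaged. Endothelial Wls loss before a single CCl4 dose can prevent detectable injury, even with a Cyp2e1 rim present. Inflammatory and proliferative transcripts would then rise only in controls and be mislabelled as Wnt-dependent repair genes. No normalization can recover a response that never began, so the remedy lies in the animal schedule.

1. Keep zonation normal until dosing by using uninduced Cdh5-CreERT2;Wls(f/f) mice.
2. Inject CCl4 on day 0, then induce deletion with tamoxifen on three consecutive days. Put Cre-only controls through the same schedule.
3. Profile tamoxifen-treated mice of both genotypes without CCl4, since deletion alone redraws the map.
4. Before paying for libraries, verify similar ALT/AST elevations on day 2. Check histology and perivenous F4/80-positive cells in companion animals on days 3–5. Unequal injury prevents attributing expression differences solely to repair.
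5. Collect tissue around days 5, 7 and 15, and stain adjacent sections for glutamine synthetase, Cyp2e1 and E-cadherin.
6. Compare each genotype with its own baseline, then compare those changes. Control zonation should be nearly restored within a week. Perivenous E-cadherin is normal on days 2–5 and signals a defect only if it lasts.

Zonation maps cannot replace step 4. Missing pericentral markers may reflect either deletion or cell death, and weakened markers predict susceptibility poorly. Stellate cell depletion removes most but not all injury, whereas endothelial Rspo3 deletion affects glutamine synthetase and leaves injury unchanged.

Protection after Wls deletion rests on small numbers of mice. A pilot with an earlier bleed helps reveal brief damage, and other doses or injury models need their own checks. Because the driver acts broadly in endothelium, even a fine map cannot assign the effect to sinusoidal or central vein Wnts.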